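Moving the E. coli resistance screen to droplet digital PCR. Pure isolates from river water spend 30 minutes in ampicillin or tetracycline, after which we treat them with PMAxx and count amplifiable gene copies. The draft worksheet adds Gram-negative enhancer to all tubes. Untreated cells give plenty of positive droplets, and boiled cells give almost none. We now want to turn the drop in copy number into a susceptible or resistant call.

1. Expose known resistant and susceptible strains to each antibiotic. After ampicillin, dye plus enhancer can erase even a resistant strain's signal, which untreated and boiled controls cannot show.
2. Compare no dye, PMAxx alone and PMAxx with 1× enhancer, because counting droplets cannot correct unwanted dye entry.
3. For each drug, adopt the condition that preserves resistant copies and suppresses susceptible ones. Expect ampicillin to need dye alone and tetracycline to need enhancer, but verify this because the evidence is limited.
4. Run both exposed strains in every batch. If either fails, report "indeterminate."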